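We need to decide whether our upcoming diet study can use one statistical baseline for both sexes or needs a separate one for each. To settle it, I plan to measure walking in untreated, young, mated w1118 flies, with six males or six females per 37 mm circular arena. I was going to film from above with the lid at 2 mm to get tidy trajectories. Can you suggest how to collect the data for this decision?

Raise the lid to 3 mm first, and keep it there for the diet study. Relative to ordinary variation, lowering it to 2 mm displaces female locomotion some one and a half times as much as male locomotion, so your choice of baseline could reflect the chamber. Tidy identities are largely unnecessary if you average across each single-sex group and treat its video as one replicate. Sexes that look alike overall may differ by region, so split the arena 3 mm from the wall. Choose your baselines from those separate edge and centre comparisons.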